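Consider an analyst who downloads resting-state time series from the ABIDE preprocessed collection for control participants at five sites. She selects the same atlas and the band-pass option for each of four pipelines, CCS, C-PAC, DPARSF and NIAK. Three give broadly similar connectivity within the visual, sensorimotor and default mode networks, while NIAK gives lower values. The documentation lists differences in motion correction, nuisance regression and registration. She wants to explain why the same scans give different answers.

It is tempting to rank the listed differences, but documentation records what was intended. ABIDE's "filtered" NIAK series equal its unfiltered ones, whereas the other three pipelines really are band-passed. Her comparison therefore mixes pipeline with filtering. Such a fault may be specific to a release, so establish it in the files at hand.

First, obtain both variants from every pipeline for the same participants and atlas. Compute each participant's maximum absolute difference between variants. A value of zero identifies duplicates.

Second, calculate power spectra with each site's repetition time. Series filtered to 0.01–0.1 Hz lose most of their power above 0.1 Hz, so duplicates that retain it are both unfiltered. The lower cutoff is less informative because drift removal acts there too.

Third, match the processing, either by using unfiltered series throughout or by applying one filter to all of them.

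Fourth, transform correlations with z = arctanh(r). For each network, compute within-participant pipeline gaps, and estimate the mismatch's contribution as the original gap minus the matched gap. In a larger comparison, model each edge with pipeline, filter, atlas and their interactions, with random intercepts for site and participant within site. Refit without the suspect pipeline, whose duplicates dilute the filter effect and create a false interaction.

Fifth, with the atlas fixed, subtract mean between-network correlation from mean within-network correlation. Omitting a filter should blur this contrast only slightly. If it is near zero, check region ordering and alignment before interpreting it.

Expect filtering to shift z by a few hundredths, which can matter for a modest gap but is unlikely to explain a large one. That guide rests on narrow evidence, so rely on the fourth step for the actual amount.

Report the verified mismatch and its contribution first. Motion regression, scrubbing, slice timing, smoothing and registration remain untested explanations for the rest until each is varied alone.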